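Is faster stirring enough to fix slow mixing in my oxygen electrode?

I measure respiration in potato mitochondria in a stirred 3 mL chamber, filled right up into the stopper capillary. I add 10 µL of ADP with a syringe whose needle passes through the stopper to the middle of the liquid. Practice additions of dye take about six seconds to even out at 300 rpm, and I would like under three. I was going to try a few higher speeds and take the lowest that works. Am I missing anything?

Your plan is fine. A speed series on its own can mislead when reagent is dripped onto the open surface of a few millilitres. There, a fall of a few centimetres can do as much for mixing as doubling the rpm, provided the stirring is strong enough, so height and speed have to be tested together.

Your needle ends inside the liquid of a full chamber. No drop forms, nothing falls, and there is no surface for the ADP to linger on. You have no fall height to test.

Keep the needle depth, dose and injection pace the same, and try, say, 300, 450, 600 and 750 rpm. Film at least four dye additions at each, starting with fresh liquid, and time how long the colour takes to become uniform. Take the lowest speed that stays under three seconds once you allow for the scatter between repeats. Then calibrate the electrode at that speed, since its signal depends on stirring, and confirm that your mitochondria still respond normally to ADP.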